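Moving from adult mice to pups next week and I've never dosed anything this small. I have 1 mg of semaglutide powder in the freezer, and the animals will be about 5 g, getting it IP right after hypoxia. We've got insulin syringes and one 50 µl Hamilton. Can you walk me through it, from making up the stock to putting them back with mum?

I'd give 5 µl/g with the Hamilton, so 25 µl per pup, which is too little to measure well in an insulin syringe. Unless your protocol specifies a dose, pilot 10 nmol/kg (41 µg/kg), a modest adult dose, in a few pups, including some after hypoxia. Protection may need nearer 250 µg/kg, but step up carefully. Semaglutide is long-acting, may reduce suckling, and can cause prolonged hypoglycaemia in injured pups, which may worsen the injury or kill them.

To make the solutions:

- Warm the sealed vial to room temperature, spin it briefly and add 1 ml of sterile PBS, pH 7.4. Swirl until clear. This gives 243 µM, assuming 1 mg net peptide, so check the certificate.
- Freeze 20 µl aliquots in low-binding tubes at −80 °C.
- On the day, add 10 µl of stock to 1,205 µl of sterile PBS to make 2 µM. Use the same PBS for controls, and have someone code the tubes.

To dose the pups:

- Mark and weigh them before hypoxia, and write out their volumes. Afterwards, keep them on a covered warming pad.
- Fit a sharp 30G or finer needle to the sterilised Hamilton and prime out all air. Rinse thoroughly with sterile water, then PBS, between solutions.
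- Scruff gently and hold the pup belly up, head slightly down. Enter the lower abdomen at a shallow angle, just 2 to 3 mm, avoiding the bladder and milk spot.
- Inject slowly, wait five seconds and withdraw. Record any leak, but don't redose.
- In the pilot, check blood glucose before dosing and at 30 minutes, 2 hours and 24 hours. If it falls below that of injured controls, give 2 mg/g orally (10 µl/g of 20% glucose, slowly) and recheck.

If your Hamilton has a blunt fixed needle, dilute to 1 µM and give 10 µl/g with a 0.3 ml U-100 insulin syringe, where 50 µl is five units. Either way, practise with dye on a cadaver this week.

Once the pups are pink, warm and moving, rub them with home bedding and return them together. Check that mum is nursing within an hour, look again that evening, and weigh daily. Cold, limp or unfed pups need prompt attention under your humane endpoints. If treated pups gain less than controls or their glucose stays low, step down, to 3 nmol/kg if you were at 10.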